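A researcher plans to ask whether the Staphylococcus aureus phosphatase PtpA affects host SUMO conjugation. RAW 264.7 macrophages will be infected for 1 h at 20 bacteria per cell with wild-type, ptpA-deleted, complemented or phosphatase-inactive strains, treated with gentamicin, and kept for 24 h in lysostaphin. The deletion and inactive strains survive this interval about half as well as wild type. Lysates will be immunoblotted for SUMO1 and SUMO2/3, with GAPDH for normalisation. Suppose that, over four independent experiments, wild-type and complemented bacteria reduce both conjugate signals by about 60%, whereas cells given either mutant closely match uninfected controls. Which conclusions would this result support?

The main alternative to a PtpA-dependent effect on SUMO conjugation is that the mutants simply provide less bacterial stimulus because they survive less well. The size of that difference matters. If the response scaled roughly with viable burden, half as many bacteria should still lower conjugates by about 30–40%, whereas the mutant-infected cells match uninfected controls. Burden alone would therefore require a sharp threshold within a twofold range, even though all strains start at the same dose and the gap develops only over time. That is possible but unlikely. Raising the mutant inoculum to match the 24 h counts would test it directly.

Loss of conjugates through cell damage or SUMO protease activity after lysis is another possibility. GAPDH normalisation accounts for differences in the amount of cell material, and a handling artefact has little reason to follow both complementation and catalytic activity. With rapid denaturing lysis or N-ethylmaleimide, and comparably healthy monolayers, it is an unlikely explanation for a reproducible 60% fall.

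The result would support the conclusion that S. aureus infection lowers global SUMO1 and SUMO2/3 conjugate levels in these macrophages at 24 h, and that this requires PtpA and its phosphatase activity, assuming the inactive protein is normally expressed. Complementation argues against an unrelated mutation in the deletion strain. The result would not show that PtpA directly dephosphorylates a SUMO pathway component, distinguish reduced conjugation from increased removal, or establish that the loss of conjugates causes the better bacterial survival.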